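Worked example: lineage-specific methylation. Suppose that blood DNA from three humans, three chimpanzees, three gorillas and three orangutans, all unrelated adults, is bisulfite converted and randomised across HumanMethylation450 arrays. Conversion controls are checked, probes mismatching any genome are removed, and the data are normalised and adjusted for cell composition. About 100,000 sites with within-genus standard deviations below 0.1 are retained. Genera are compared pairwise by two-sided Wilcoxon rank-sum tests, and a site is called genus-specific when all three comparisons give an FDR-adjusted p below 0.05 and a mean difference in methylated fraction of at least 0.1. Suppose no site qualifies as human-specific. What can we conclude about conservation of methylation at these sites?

An empty list supports conservation only if a real difference could have appeared on it. One consideration is whether anything besides methylation differs between the genera and could hide such a difference. Probe mismatches and blood composition would not cancel between species, but both have been addressed, and residual errors could hardly erase every large difference across 100,000 sites. The filtering does restrict any conclusion to regions of conserved sequence.

The more serious question is what the test can return with three individuals per group. There are only 20 ways to divide six ranks into two groups of three. Complete separation, in either direction, accounts for two of them, so the smallest exact two-sided p value is 2/20, or 0.1. A site methylated at 0.95 in the humans and 0.05 in all the apes would still give 0.1, because ranks ignore the size of the gap. FDR adjustment cannot lower that value. An uncorrected normal approximation could give just under 0.05, but it is inappropriate at this size and would survive adjustment only if nearly every site separated completely.

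The choice of test therefore determines the outcome. A parametric model uses the size of the difference relative to the scatter and could give very strong evidence for the same site.

Nothing about conservation can be concluded from the absence of calls. No site could have qualified, whether human methylation was identical to that of the apes or radically different. The data should be reanalysed with a moderated linear model on M-values, retaining the 0.1 threshold on methylated fraction and reporting effect sizes with intervals. Keeping the rank test would require substantially larger groups. A positive claim of conservation would further require showing that the intervals for the differences lie within a stated margin, such as ±0.1.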